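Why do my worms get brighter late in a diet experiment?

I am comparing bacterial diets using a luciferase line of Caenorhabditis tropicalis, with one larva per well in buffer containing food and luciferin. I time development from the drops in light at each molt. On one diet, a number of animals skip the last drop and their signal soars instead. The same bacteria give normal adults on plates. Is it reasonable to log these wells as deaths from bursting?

You need to see those particular worms first. Bursting does increase the light, but when the increase takes the place of a drop, the animal may have tried to molt and failed to discard its pharyngeal cuticle. It may also have lived well beyond that moment. Your plates cannot exclude this, because the defect can be specific to liquid culture.

End a run once the signals have climbed, and pipette out the animals, keeping track of their wells. Take some with normal traces from the same diet too. Examine both head and vulva by differential interference contrast. Old cuticle hanging from the mouth plug, or a pharynx pulled partly out, indicates failed shedding. Tissue pushed through the vulva indicates bursting. Retained late embryos suggest the mother did not die at once, although retention could simply reflect starvation.

Where shedding failed after three drops, log three completed molts and a defective fourth, along with the medium and diet. Support for this interpretation is limited to endpoint imaging of a C. elegans mutant, so your species needs its own confirmation.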